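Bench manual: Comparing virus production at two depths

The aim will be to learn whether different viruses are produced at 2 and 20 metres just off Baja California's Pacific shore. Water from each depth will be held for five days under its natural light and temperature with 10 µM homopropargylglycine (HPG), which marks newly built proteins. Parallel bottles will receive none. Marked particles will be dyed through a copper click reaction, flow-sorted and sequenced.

New viruses from Pacific coastal seawater are brighter, and background is lower, after six hours of click labeling than after the standard half hour. Stopping early can make a productive depth look empty.

1. Concentrate particles on 100 kDa filters, washing with 0.02 µm-filtered phosphate-buffered saline to replace the seawater.
2. Bubble solutions with argon to expel oxygen. Using fresh reagents, prepare each sample as 250 µL containing 0.5 mM CuSO₄, 2.5 mM THPTA ligand, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM AF647-picolyl-azide. These amounts work, though they may not be the best possible.
3. **Leave the closed tubes for six hours in darkness at room temperature.** Include the unmarked controls so their background is comparable.
4. Wash away reagents and add SYBR Gold to reveal nucleic acids. Confirm both stains microscopically.
5. Sort on AF647 against side scatter, above each depth's control, to exclude noise.
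6. The DNA is still sequenceable, so lyse the particles, run multiple displacement amplification and sequence both depths.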